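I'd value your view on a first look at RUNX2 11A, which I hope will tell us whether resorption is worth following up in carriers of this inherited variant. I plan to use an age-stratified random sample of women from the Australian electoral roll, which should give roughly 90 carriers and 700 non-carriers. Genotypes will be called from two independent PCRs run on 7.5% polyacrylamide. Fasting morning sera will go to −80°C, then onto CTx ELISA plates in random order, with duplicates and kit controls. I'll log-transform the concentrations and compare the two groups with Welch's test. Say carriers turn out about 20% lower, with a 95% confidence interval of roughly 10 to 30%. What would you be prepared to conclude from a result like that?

Let's first see whether that interval fits the design. If we take the standard deviation of natural-log CTx as roughly 0.5 to 0.6, then 90 carriers against 700 gives a standard error near 0.06. A 20% reduction is 0.22 log units, between three and four standard errors, so the interval is about what we would expect.

Could age, menopause or weight produce that gap? Genotype is fixed at conception and we recruit without regard to it, so imbalances should mostly be chance. With an age spread of roughly 18 years, the group means would typically differ by two years, and the postmenopausal fractions by five or six percentage points. If menopause adds roughly 0.4 log units, that shifts CTx by about 2%. We would need a gap of over 50 percentage points to explain the whole result. A chance weight difference of a kilogram or two is similarly small, and such chance variation is already reflected in Welch's interval. Adjustment should sharpen the estimate without removing it.

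Then we ask whether measurement could do it. Feeding and time of day can move CTx by as much as our effect, but fasting morning collection limits that, storage at −80°C preserves it, and random plate order keeps assay drift unrelated to genotype. The 18-base deletion is also readily resolved on this gel, and occasional miscalls would tend to shrink the difference.

We can therefore conclude that, in this population of women, carrying 11A is associated with a geometric mean CTx about 20% lower, plausibly 10 to 30%, consistent with lower bone resorption and well worth following up. We haven't shown that the repeat itself is responsible, as opposed to a linked variant, or that carriers have stronger bones. Adding a formation marker such as P1NP next would tell us whether turnover is lower overall.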